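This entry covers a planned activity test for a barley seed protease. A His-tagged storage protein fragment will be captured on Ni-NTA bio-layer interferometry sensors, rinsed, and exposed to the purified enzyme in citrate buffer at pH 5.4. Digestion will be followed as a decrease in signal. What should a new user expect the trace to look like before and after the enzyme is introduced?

Most people would first extend the rinse's slope forward and expect digestion to add to it. That can overestimate background. His6-MBP-fluorescent protein substrates near pH 5.5 lose signal in a first tube wash, then level off in a following drop wash. For a barley substrate in citrate, treat this pattern as a possibility to check.

1. After loading, wash for 60 seconds in a 250 µL tube and 30 seconds in a 4 µL drop. Keep both, since either the vessel or prior washing might explain the leveling.
2. Pass one loaded sensor through enzyme-free buffer in a tube, a drop, a fresh tube and a fresh drop, for 60 seconds each. Comparing slopes, without the transfer jumps, separates vessel from time.
3. If the decline resumes in the second tube and stops again in the drop, use drops, because the vessel matters. If that tube stays flat, either will do. If drops also decline, subtract a matched blank and try a pH above 6, where His tags hold better, if the enzyme tolerates it.
4. Start with digestion in a 4 µL drop, and run buffer and inactive enzyme identically to reveal drift. Accept a fall as cleavage when those controls stay nearly flat.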